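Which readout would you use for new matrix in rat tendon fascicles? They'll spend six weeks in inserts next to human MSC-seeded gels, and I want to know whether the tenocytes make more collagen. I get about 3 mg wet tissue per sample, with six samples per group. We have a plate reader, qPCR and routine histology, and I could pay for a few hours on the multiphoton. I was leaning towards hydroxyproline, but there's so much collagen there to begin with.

I'd measure rat PINP, the N-terminal propeptide of procollagen I, in the spent medium by ELISA. It is released as new collagen is processed, so the existing matrix contributes little, and you get a time course without using tissue. You're right to doubt hydroxyproline: 3 mg of wet tendon holds roughly 0.7 to 1 mg of collagen, and variation between fascicles would swamp any likely gain with six samples.

The MSCs make procollagen too, so choose a rat assay that doesn't recognise human PINP. Before committing, test medium from MSC gels alone, fascicles alone and cell-free wells to check cross-reactivity, sensitivity and serum background. Collect over a fixed 48 to 72 hours each week, pooling insert and well medium, and store it at −80 °C. Two groups of six at three time points fit on one plate in duplicate. Normalise to starting weight, and give every group about 50 µg/mL ascorbate-2-phosphate, since collagen secretion depends on it.

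At harvest, use about half of each sample for Col1a1, Col3a1 and Scx qPCR with rat-specific primers. Practise the extraction on spare fascicles, because RNA yields will be low. Split the rest between DNA, to distinguish more cells from more output per cell, and histology, to see whether activity is in the core or a new surface layer.

Over six weeks, cells from a gel can reach a neighbouring insert despite 0.4 µm membranes, adding their own DNA and collagen. Your MSCs may not, so check before crediting new matrix to tenocytes or calling the effect paracrine. Run human Alu qPCR on the fascicle DNA, surface layer included, with MSC gels and unexposed fascicles as controls. If any are positive, analyse with and without them.

PINP shows synthesis rather than retention. If you need to show deposition, or the ELISA is too insensitive, label spare fascicles with azidohomoalanine in methionine-free medium for 24 to 48 hours and detect it with a fluorescent click reagent. This marks all new protein from either species, so look for extracellular signal alongside collagen. That is where I'd spend the multiphoton hours, as second harmonic imaging alone can't distinguish new collagen from old.

Slack fascicles contract and turn catabolic well before six weeks, so hold them at a fixed length if you can, and keep day 0 samples for comparison.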